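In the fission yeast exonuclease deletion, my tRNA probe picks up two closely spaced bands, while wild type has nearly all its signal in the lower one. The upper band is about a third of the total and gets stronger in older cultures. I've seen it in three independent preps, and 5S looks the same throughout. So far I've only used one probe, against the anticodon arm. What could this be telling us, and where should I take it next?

My best bet is a tRNA with an incompletely trimmed 3′ end. Unchanged 5S argues against a general prep or gel problem, but one internal probe can't identify the difference. In order, I'd consider:

- Leftover trailer nucleotides would suggest that your enzyme normally finishes this end.
- A short A or U tail would suggest a decay intermediate that it normally clears.
- A retained leader or intron would suggest an indirect processing defect, though these usually give larger shifts.
- A missing CCA is less likely, but upper needn't mean longer. In starved Trypanosoma brucei, CCA-less tRNA-Thr runs above the intact form on 8% urea gels, possibly because of residual folding. That may not hold in yeast.

First, reprobe your membrane with an oligo spanning the mature body and trailer junction, checking which gene copies it matches. Add a T arm probe, since anticodon loop modifications can affect hybridization and distort your one-third estimate. Then run a long 10% urea gel with size markers, including an aliquot deacylated in 100 mM Tris, pH 9, for 30 minutes at 37 °C to exclude a charging difference.

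The decisive experiment is to cut out both bands, deacylate, ligate a 3′ adapter and sequence the ends. Use a ligation that doesn't require an intact CCA. This distinguishes trailers, tails and CCA loss, and catches extensions too short for probing. If the ends match, map the 5′ ends and look at modifications.

Finally, test rescue with wild-type and catalytically dead enzyme, and probe two other tRNAs. Harvest at matched densities, since the age effect could reflect either slow accumulation or nutrient depletion.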